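A sludge test is meant to tell how much of a polymer microbes consume. I read that it scores all carbon leaving solution as eaten, although some probably just sticks to sludge or glass. Oxygen uptake gives a more honest answer.

My other reading concerned an antibody for DNA:RNA hybrids that also binds double-stranded RNA. That contaminant can rise in mutants and fall on genetic rescue, so the controls look convincing. Both methods name a mixed total after one contributor.

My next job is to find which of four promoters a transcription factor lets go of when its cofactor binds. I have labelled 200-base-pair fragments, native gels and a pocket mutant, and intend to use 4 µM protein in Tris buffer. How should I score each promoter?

Probe missing from the free band would be my vanished carbon: some specifically bound, some perhaps precipitated. A cofactor that prevents precipitation would free probe while hardly altering affinity, and I could list false targets. My mutant would reassure me as wrongly as that genetic rescue, because both effects need cofactor binding.

I'll score discrete complex separately from wells and smear, all relative to the DNA-only lane, and record what is unaccounted for. Then I'll spin out precipitate and measure each Kd by thermophoresis with no cofactor, saturating cofactor and a nonbinding analogue. A promoter makes my list only if its affinity falls clearly beyond both replicate error and the analogue's effect.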